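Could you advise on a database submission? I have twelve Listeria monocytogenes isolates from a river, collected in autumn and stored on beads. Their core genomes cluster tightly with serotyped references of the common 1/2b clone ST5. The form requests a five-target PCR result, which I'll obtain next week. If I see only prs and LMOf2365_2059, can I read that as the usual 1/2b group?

Reading a few markers in wild isolates can mislead, because populations outside the original validation may share them. Immunologists overcount macrophages this way when apparent dendritic cells also carry their marker, CD115. In river Listeria, your two bands can come from a 4b clone lacking LMOf2365_1900, or from 1/2a strains that lost lmo0737 and gained LMOf2365_2059.

For that mistake to happen, though, the isolates must belong to one of those other groups. Your genomes already place them in ST5, independently of the bands, whereas the 4b exception is ST782 and the 1/2a exceptions are in another lineage. Run the PCR normally, record profile IIb, and enter 1/2b with the genome clustering as support.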